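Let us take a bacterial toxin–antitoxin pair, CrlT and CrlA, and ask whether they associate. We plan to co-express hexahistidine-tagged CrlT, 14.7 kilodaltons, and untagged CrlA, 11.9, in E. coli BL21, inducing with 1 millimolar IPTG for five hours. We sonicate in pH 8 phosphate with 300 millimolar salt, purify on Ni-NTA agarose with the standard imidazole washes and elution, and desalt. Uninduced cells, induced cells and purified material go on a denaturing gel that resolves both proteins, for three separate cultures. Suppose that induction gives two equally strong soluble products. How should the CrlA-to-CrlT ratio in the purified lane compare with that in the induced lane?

I'll start with the amounts. Equally strong bands mean roughly equal masses, so I have about 14.7/11.9, or 1.2, CrlA molecules per CrlT. That is enough to fill a one-to-one complex with a little left over. If the resin saturates, I lose free and complexed CrlT together, which mainly affects yield.

Could a complex fall apart during purification? Strong expression gives roughly tens to hundreds of micromolar protein inside cells, and CrlT is concentrated again on the beads. Cognate protein toxin–antitoxin pairs typically bind with nanomolar or tighter affinity. Washing would strip a weak partner, but such pairs usually survive 300 millimolar salt, and both proteins are large enough to stay together through desalting.

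Could CrlA bind nickel by itself? To mimic a complex, it would have to survive imidazole washes nearly as well as a hexahistidine tag. That would take an unusual histidine cluster, which I have no reason to expect. Ordinary sticking should give a trace, far below a near-stoichiometric band. A CrlA-only purification would confirm this if the band were faint.

If they associate as expected, I should see both proteins in the purified lane at a ratio similar to, or slightly below, that in the induced lane. A one-to-one complex would give roughly 0.8 by staining intensity, against 1 before purification, while two CrlT per CrlA would give roughly 0.4. Without stable association, the ratio should fall to nearly zero, so the experiment distinguishes the two outcomes.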